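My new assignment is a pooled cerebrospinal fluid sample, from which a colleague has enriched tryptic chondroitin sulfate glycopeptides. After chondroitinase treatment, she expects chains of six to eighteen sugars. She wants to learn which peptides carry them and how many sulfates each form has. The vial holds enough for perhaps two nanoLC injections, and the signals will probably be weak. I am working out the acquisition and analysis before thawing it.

I will count sulfates from intact precursors in a single positive-mode run. Knowing how labile sulfate is, I might have reached for negative mode, but the extensive loss occurs in HCD and appears limited during gentle ionization. Negative mode would sequence poorly, and switching would cost scans these weak signals need.

I'll start on C18 with 0.2% formic acid and about 1.8 kV, recording MS1 at 120,000 resolution across m/z 600–2000. Charges 2+ to 7+ get fragmented in a three-second cycle, at 30% and 40% HCD energy and 30,000 resolution, starting from m/z 100.

My search will allow semitryptic peptides and serine additions of 993.2809 + 379.1115k + 79.9568s. Here k counts disaccharides beyond the unsaturated hexasaccharide, and s counts sulfates from zero to k + 3. I'll define the entire glycan as a neutral loss, with tolerances of 5 ppm for precursors and 20 ppm for fragments. Longer chains I can follow manually through disaccharide and sulfate increments.

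Each hit needs at least three b/y ions, the bare peptide or a linker ladder, and m/z 362.11. An accompanying 380.12 supports eight or more sugars.

After removing adducts and other modifications from the neutral monoisotopic mass M, I'll solve s = (M − peptide − 993.2809 − 379.1115k)/79.9568 and require an integer composition within 10 ppm. Sulfate-free fragments won't overrule it. Phosphate can masquerade as sulfate even on extended chains, so I'll distinguish peptide plus 212.0086, meaning phosphoxylose, from plus 211.9991, meaning sulfated xylose.

This approach rests on one setup without a direct polarity comparison, so I'll overlay traces 79.9568 Da apart. Separate peaks support genuine glycoforms, while exact tracking suggests source fragments. Any bikunin or decorin should show about one sulfate per GalNAc near the linker. If loss looks substantial, I'll treat the counts as minimums and reinject with softer settings. Locating the sulfates would probably require negative-mode fragmentation.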